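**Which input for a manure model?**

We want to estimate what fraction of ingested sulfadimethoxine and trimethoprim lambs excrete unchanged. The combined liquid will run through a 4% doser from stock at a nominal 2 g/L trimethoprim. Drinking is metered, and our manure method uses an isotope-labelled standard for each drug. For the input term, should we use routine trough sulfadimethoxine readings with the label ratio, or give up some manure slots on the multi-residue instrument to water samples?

**Best answer**

Poor extraction from manure is the obvious objection, and your labelled standards deal with it. The weaker point is a denominator that assumes two chemicals pass through a concentrate tank and water lines equally well. When one is harder to keep dissolved, it can go missing with no change in the other.

Trimethoprim can do this, probably by precipitating, leaving troughs with about a twentieth of its target while sulfadimethoxine looks fine. Your model would count drug left in the plumbing as drug broken down by the lamb, so the excreted fraction would come out far too low.

Give up the slots. Each ingredient's input has to be measured in the water being drunk, however fresh and uniform the stock appears. Quantify both at several troughs before each stock change and about 1, 4, 8 and 12 hours after it. Then sum concentration times intake across intervals, separately for each drug, and use those totals as your denominators.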